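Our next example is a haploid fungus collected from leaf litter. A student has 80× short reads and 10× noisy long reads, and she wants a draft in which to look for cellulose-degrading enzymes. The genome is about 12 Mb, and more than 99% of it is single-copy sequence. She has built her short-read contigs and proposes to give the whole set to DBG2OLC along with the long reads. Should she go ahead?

Yes, she should. Remember that DBG2OLC finds overlaps between long reads through the contigs they share. In a repeat-rich genome, collapsed repeats connect reads from unrelated places, which is why you would plot depth against length and drop contigs that are tiny or outside the single-copy band. But look at her fungus. Almost all of its sequence occurs once, so there is hardly anything to create those false connections. She can use the contigs as they are, call the consensus, polish with short reads and check completeness as usual.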